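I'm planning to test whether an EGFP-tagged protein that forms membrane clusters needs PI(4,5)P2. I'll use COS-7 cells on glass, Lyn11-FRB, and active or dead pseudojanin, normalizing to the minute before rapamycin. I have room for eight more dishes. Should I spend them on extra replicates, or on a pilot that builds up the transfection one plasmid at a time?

Look at what your least treated cells will have received. When even the baseline carries a substantial manipulation, its effects get counted as normal, and replication cannot uncover them. Immunologists face this with a negative-control antigen complex that can activate T cells when given to dendritic cells at high doses. Seeing that takes reagent-free wells.

For you, the ever-present ingredient is the anchor. Should it drive some protein off the membrane, there will be less for the phosphatase to release, and you could wrongly report lipid independence.

Choose the pilot. Lyn11-FRB expression can lower localization on its own, and both the dead enzyme and your normalization would miss it. This rests on one oligomerizing protein, with no known mechanism, so yours needs checking.

Image protein alone, protein plus anchor, the full system, and free EGFP, keeping expression, total DNA and timing matched. Compare raw values of 100 × M/(M + C), where M and C are mean membrane and cytosolic intensities, and inspect the clusters. If rapamycin later does little, leave out the anchor and co-express constitutively active 5-phosphatase IV for around 14 hours, with inactive enzyme and protein alone for comparison.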